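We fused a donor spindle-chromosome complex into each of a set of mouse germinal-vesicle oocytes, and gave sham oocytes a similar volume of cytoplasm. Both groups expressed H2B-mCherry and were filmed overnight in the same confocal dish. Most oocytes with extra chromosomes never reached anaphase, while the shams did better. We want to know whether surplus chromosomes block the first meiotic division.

Let transfer alone lower the proportion dividing by T. Let filming lower it by a in shams and b in recipients. The filmed gap is then T + (b − a). Identical settings do not make b equal a, because transfer may sensitize oocytes to imaging. A gap can therefore appear even when T is zero.

To isolate T, split both groups from each batch between microscope and incubator, keeping reporter and timing matched. Score polar bodies simultaneously, confirming segregation with chromosome spreads. The unfilmed gap estimates T, and subtracting it from the filmed gap estimates b − a.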